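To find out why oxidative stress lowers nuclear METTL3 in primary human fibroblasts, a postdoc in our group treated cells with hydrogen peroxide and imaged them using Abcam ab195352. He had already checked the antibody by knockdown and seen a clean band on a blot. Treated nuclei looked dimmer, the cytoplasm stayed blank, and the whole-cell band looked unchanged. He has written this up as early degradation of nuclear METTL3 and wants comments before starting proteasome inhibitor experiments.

Hold off on the inhibitors, because the protein may simply have moved. Fading nuclei with steady total protein are what relocalization can look like through ab195352. This antibody recognizes METTL3 from either compartment on a denaturing blot, yet largely fails to stain the cytoplasmic pool in fixed cells. His knockdown could never have exposed that failure, since removing invisible protein changes nothing in an image.

The essential repair is to stain new coverslips with Proteintech 15073-1-AP, which can see both pools. Brightening the old files will not help, and nobody should count on a different fixative or antigen retrieval, as neither is an established remedy.

First, he should titrate the new antibody on normal and METTL3-depleted fibroblasts, looking for the clearest difference in each compartment so that nonspecific haze is not counted.

Second, he needs a positive control for cytoplasmic staining. Breast cancer cells given 5 mM aspirin with 3 mM nicotinamide for 24 hours are a reasonable choice, processed beside his fibroblasts.

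Third, he should prepare total, nuclear and cytoplasmic lysates from matching cultures of every condition, then probe for METTL3 and purity markers such as histone H3 and tubulin. His Abcam stock is fine for this.

Fourth, if the fibroblasts tolerate it, he should replace endogenous METTL3 with a tagged version and see whether tag and METTL3 antibodies show the same movement after identical fixation.

Finally, with the positive control detected, he should subtract each compartment's background from its mean intensity, divide nuclear by cytoplasmic for each cell, and present all three values.

A cytoplasmic rise in both images and clean fractions would support relocalization, even if the magnitudes differ. A rise in fractions alone would put the staining under suspicion. Only one laboratory has documented this antibody behavior, so these controls are also his validation for fibroblasts and for the lot he receives.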